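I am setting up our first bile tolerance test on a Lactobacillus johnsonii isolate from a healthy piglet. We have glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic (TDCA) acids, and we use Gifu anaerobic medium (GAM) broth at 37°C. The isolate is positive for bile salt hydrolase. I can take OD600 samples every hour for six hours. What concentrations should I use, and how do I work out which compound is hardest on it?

Most people would start with 0.1% of everything. The trouble is that GAM with 0.1% GDCA can pour normally at setup and then solidify as the day goes on. Once it begins to thicken, your aliquots may read too high or too low by an unknown amount. Background correction cannot repair that, and neither can plating those aliquots.

First, prepare GDCA at 0.05%, a level that allows a six-hour time course, and GCA, TCA and TDCA at 0.1%. Neither TDCA's deoxycholate core nor your isolate's hydrolase is a reason to reduce it. A strain can form precipitate on TDCA agar and still be readable in broth. Include a bile-free culture and a sterile blank for each medium.

Second, add a series with every compound at about 1 mM. Use this to decide which is most inhibitory, because the main series has unequal doses.

Third, spend a day testing all the conditions, both inoculated and sterile. Tip and pipette each tube hourly through hour six. The warning rests on a single practical report and the mechanism is unknown, so 0.05% needs confirming with your isolate and medium lot. If sterile broth gels, look to the medium. If only cultures gel, suspect acid production or bile salt hydrolysis.

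Fourth, treat readings from any thickened tube as invalid, and repeat that condition with less bile salt. Should you need GDCA at 0.1% or higher, switch to MRS agar containing about 0.1–0.75%, incubate anaerobically for five days, and record the lowest concentration that prevents growth.

Finally, run the assay, subtract the blanks, and plot 100 × treated OD600 / bile-free OD600 for each hour. People often label this survival, but it only compares cloudiness. To learn whether the cells were killed, count colonies from cultures that stayed fluid.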